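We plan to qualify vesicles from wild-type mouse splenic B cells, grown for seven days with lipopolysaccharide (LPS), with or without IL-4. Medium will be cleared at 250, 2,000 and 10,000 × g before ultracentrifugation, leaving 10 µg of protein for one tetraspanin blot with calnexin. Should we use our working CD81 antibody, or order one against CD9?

Debris is the usual worry with week-old cultures, but your clearing spins and calnexin probe already address it.

Less obviously, you are asking a single marker to serve across treatments. That misleads when a treatment yields material that the marker barely shows, as when the lectin IB4 lights up activated microglia in mixed brain cultures but misses branched ones. With these B cells, the risk arises in IL-4 alone, where vesicle blots reliably detect CD9 but not CD81 or CD63, and good preparations can be rejected.

Both of your groups receive LPS, however, and CD81 is strong under that stimulus, with or without IL-4. Use the antibody that you have. Load the 10 µg in non-reducing buffer beside cell lysate and processed cell-free medium. Accept preparations with clear CD81 above the medium control and no calnexin, provided that the lysate shows calnexin.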